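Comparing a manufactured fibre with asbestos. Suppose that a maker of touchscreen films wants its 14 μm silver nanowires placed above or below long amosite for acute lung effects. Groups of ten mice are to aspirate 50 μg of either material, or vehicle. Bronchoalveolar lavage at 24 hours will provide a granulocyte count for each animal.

Most investigators would simply order the fibres by count. However, amosite can score lower than these wires while producing more severe lesions, and lavage samples only cells free in the airspaces. If congested regions release few cells, the count understates influx. If the lesions consist mainly of other cells, it could be accurate yet incomplete.

Therefore, lavage one lung and grade the other, unwashed, blind to treatment. Where the orders disagree, first try reporting both rankings separately, and tell the manufacturer that the pair remains unresolved.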